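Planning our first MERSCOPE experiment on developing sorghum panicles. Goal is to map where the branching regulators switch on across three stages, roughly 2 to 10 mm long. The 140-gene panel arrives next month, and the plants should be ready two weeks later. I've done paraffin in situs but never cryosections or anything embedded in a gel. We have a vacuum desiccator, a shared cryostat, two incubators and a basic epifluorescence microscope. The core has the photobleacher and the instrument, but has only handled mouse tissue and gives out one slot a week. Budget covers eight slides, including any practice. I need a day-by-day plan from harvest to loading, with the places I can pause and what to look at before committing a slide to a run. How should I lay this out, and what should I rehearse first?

Rehearse cryosectioning now on ordinary slides, since trapped air and detaching sections are your main risks. Check morphology, autofluorescence and RNA quality (ideally DV200 above 60%), then practise casting gels on plain coverslips. Allow two MERSCOPE slides for pilots, four for runs and two spares, with all three stages on each.

On day 1, dissect, vacuum infiltrate with 4% paraformaldehyde and fix overnight at 4 °C. On day 2, move through 15% and 30% sucrose until the panicles sink. On day 3, freeze in OCT. Blocks keep for months at −80 °C.

On day 4, cut 10 µm sections, confirming meristems on neighbouring sections. Mount within the imageable area, dry for about 30 minutes, post-fix for 15, rinse and leave in 70% ethanol at 4 °C overnight, or up to a month. On day 5, photobleach in the ethanol for three to eight hours, photographing autofluorescence in the DAPI channel before and after at matched settings. Then hybridize in a humid chamber at 37 °C for 36 to 48 hours.

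On day 7, wash twice for 30 minutes at 47 °C, embed using fresh APS and start clearing. Ask Vizgen beforehand for its current plant guidance, especially on wall digestion. Clear with proteinase K for 24 hours at 47 °C, then without enzyme at 37 °C, where slides can wait one to four days. Tell the core not to wait for transparency as they would with mouse tissue, since cell walls survive clearing and usable sections may stay visible. Around day 10, recheck autofluorescence and bleach for three more hours if it is high, then wash, stain with DAPI and polyT, and load.

Commit a slide only if the gel is flat, the meristems are present, the nuclei are sharp and background is low. Count back from your slot, and see the first pilot's data before hybridizing more, to learn whether these timings and your background level work for sorghum. If sections detach, dry longer or try poly-L-lysine.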